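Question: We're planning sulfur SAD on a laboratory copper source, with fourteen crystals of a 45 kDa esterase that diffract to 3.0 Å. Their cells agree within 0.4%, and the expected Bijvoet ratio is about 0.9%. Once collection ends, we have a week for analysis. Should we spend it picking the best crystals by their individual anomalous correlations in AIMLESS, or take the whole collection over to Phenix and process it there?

Best answer: People will warn you about mixing unlike crystals, but your cells give no sign of that problem. The awkward part is that you would be grading samples on an effect smaller than the likely errors in each. Such a ranking is largely noise, and if the pooling step leaves systematic errors, even the winners may show nothing together. With Friedel differences below 1%, you could throw away useful crystals and still lose the signal, probably to residual scaling error.

I would take the second route. In weak multi-crystal sulfur SAD, changing the merging program alone can turn failure into a solution. Evidence for that is limited, so treat it as something to test on your instrument.

Feed all fourteen unmerged, consistently indexed sets to phenix.scale_and_merge, keeping Friedel mates separate, so that they receive local scaling and anomalous weighting. Retain those with zero or slightly negative individual correlations. Compare the result with a full AIMLESS merge in SHELXC and SHELXD, and drop crystals only if a subset, also merged in Phenix, is clearly better.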